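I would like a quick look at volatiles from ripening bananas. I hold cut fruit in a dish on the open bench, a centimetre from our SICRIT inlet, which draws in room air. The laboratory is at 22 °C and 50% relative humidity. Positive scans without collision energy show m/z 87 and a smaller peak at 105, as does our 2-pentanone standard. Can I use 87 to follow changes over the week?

Yes, you can read 87 as MH⁺ and 105 as its hydrate. Extensive ketone fragmentation by the m/z 29 reagent, probably N₂H⁺, is a concern when the gas contains only a few ppm of water. Your inlet draws ordinary room air, which supplies ample water for soft protonation.

Keep the fruit mass, distance and source settings constant, subtract a room-air blank, and run your standard daily to track drift. Report the trend as relative signal consistent with 2-pentanone, since other compounds can share that mass.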